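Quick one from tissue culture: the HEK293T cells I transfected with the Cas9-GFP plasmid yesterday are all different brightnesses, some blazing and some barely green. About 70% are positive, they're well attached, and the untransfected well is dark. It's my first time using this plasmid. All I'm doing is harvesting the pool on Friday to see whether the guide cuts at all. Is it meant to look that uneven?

Yes, that's exactly how a transient transfection should look. Each cell takes up a different amount of plasmid, so brightness commonly spans a hundredfold or more. With 70% positive after one day, well-attached cells and a dark control, you're in good shape. The faint cells can edit perfectly well too, and there's no need to sort for this test.

Aim to harvest about 72 hours after transfection, although 48 is usually enough to see cutting. Until then, change the medium if it yellows, pipetting gently down the side because 293T cells lift easily. If they're about to overgrow, split them and carry on.

On Friday, collect the whole well and the untransfected one, which you'll need as your reference. Extract genomic DNA from about half of each and freeze the rest as pellets, so a failed PCR doesn't mean another transfection. Amplify roughly 500 to 700 bases around the target, with the cut about 200 bases from your sequencing primer. If you have spare parental DNA, test the primers now to check that they give one clean band.

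Sanger sequence both products and compare them using TIDE or ICE. A working guide gives a trace that starts clean and becomes mixed around the cut, three bases upstream of the PAM, while the control stays clean throughout. A T7 endonuclease I assay is a good alternative if you want a same-day yes or no, though it tends to underestimate editing. Untransfected cells will dilute the result, so 20 to 50% indels in this pool would mean you have a useful guide.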